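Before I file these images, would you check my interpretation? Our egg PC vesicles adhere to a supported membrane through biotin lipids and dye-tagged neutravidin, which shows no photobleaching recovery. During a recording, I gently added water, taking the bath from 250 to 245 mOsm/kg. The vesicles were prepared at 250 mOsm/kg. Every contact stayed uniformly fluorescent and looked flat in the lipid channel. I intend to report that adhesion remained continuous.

Your interpretation is sound. Apparently immobile linkers do get swept out of dark holes when a sufficiently concentrated bath draws water from the vesicle into the contact, raising blisters that stretch the bonds. Your bath became slightly more dilute, so water entered the vesicles and there was no drive to form blisters.

Proceed with the ordinary analysis. Subtract the background, correct for imaging bleaching, and compare contact area and mean intensity before and after dilution. Report the flat, evenly bright contacts as continuously adhered at your optical resolution.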